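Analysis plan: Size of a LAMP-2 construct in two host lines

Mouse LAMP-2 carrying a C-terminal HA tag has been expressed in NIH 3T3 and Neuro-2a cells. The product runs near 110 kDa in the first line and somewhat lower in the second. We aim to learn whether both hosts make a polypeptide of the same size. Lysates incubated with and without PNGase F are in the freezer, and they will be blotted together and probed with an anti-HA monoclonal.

Detection here depends on a peptide tag that PNGase F leaves unchanged, so the analysis will proceed conventionally. Blank digested lanes are a concern when mouse LAMP-2 is probed with GL2A7, though findings are inconsistent and anyone using that clone should compare treated and untreated aliquots first. With anti-HA, we expect a visible product. We will multiply the mature residue count, including the tag, by 0.11 kDa and allow extra for O-glycans. Matching bands at roughly 40-50 kDa will support equally sized polypeptides that the two hosts N-glycosylate differently.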